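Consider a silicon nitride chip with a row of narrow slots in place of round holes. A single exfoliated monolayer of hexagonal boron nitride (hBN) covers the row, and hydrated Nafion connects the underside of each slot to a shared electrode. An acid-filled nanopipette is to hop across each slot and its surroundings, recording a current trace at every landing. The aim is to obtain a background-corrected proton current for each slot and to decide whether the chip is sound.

Because silicon nitride blocks protons, it is natural to treat every landing outside a slot as background. However, some wrinkles in monolayer hBN carry proton current from a Nafion-backed opening out over the support, even into the map of the next opening. Averaging them in makes the background too high, and reading them as damage can condemn a good chip. The analysis therefore starts with topography.

1. After Nafion coating, image the flake by atomic force microscopy. Include the neighbouring slots, since a wrinkle may lead to an opening outside the current map.
2. Check the controls. Bare Nafion should give far more current than covered Nafion, whereas four-layer hBN should give nothing detectable, even over an opening.
3. Reduce each trace to its settled current, for example by averaging the last 100 ms of a 500 ms dwell.
4. Align the height image with the current map, using the slot outlines as landmarks. Trace every wrinkle and note which slots it reaches.
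5. Select flat crystal on intact nitride, away from all wrinkles and slot rims. These pixels alone form the blank. Their mean is the background, and their scatter measures the noise.
6. Subtract that mean from the pixels over each slot. Keep the hotspots at wrinkles and rims there. Featureless monolayer conducts, and wrinkles give about five times as much current.
7. Find the supported pixels that stand above the noise, and compare their positions with the tracing.

Where the supported activity follows a wrinkle to any slot, keep the chip and report that current separately, without assigning a mechanism, because it does not by itself measure permeation through intact crystal under the probe. Where no wrinkle joins the activity to a slot, investigate leakage or damage before accepting that part of the chip.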